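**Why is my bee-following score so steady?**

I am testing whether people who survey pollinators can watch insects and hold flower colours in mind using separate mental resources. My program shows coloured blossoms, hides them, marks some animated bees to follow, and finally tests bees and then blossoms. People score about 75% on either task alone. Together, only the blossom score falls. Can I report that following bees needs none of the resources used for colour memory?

Rerun it with the blossom colours and bee markers appearing at the same moment. After the flight, display the bee probe and the test blossoms together, and only then reveal which one, picked at random, needs an answer. Compare each score with its single-task baseline on identical displays.

At present, the bees fly within the colour retention period, so observers may prioritise them and leave memory to pay for both. That can happen despite equal baselines and bees being tested first. Your steady score is therefore weak evidence of independence.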